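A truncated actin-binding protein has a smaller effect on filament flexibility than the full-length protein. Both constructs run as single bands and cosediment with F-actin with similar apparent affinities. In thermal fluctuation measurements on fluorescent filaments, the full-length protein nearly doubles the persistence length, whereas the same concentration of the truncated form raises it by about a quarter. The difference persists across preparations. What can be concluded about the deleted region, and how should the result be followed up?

The deleted region is probably needed for full stiffening while contributing little to affinity. It might bridge neighbouring subunits or position the binding domain, but these data do not show that it contacts actin.

The main alternative is that less truncated protein is bound. Similar apparent affinities do not establish equal stoichiometry, and microscopy uses much less actin than cosedimentation. Apparent binding constants may survive that dilution for one construct but not the other. First compare bound protein per actin at saturation, using the same labelled filaments, buffer and any phalloidin. Then measure persistence length at free concentrations of roughly 0.3, 1, 3 and 10 times Kd, keeping the protein in all dilution buffers. Aim for 30 to 50 filaments per condition across three preparations, and exclude unusually bright ones, since even two-filament bundles would inflate the stiffness.

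Plot persistence length against occupancy, measured for each construct as near the imaging conditions as you can, by pelleting larger volumes or imaging labelled protein on the filaments. If both constructs follow one curve, the deletion changes decoration. A lower truncated plateau at equal occupancy means each bound molecule stiffens less.

In that case, test smaller deletions, the isolated region and a replacement of similar length to distinguish specific contacts from a spacer role. Circular dichroism or a thermal melt will check folding, which single bands cannot. Crosslinking or cryo-EM is then the way to locate any additional contact.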